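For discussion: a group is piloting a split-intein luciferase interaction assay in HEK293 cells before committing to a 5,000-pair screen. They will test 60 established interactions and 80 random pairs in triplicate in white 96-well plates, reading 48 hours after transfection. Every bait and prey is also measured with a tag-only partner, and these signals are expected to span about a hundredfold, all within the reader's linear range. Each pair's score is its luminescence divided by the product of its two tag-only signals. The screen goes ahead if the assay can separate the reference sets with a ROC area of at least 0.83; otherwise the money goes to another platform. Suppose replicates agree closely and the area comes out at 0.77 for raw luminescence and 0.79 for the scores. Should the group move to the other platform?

Close replicates make pipetting noise an unlikely explanation, and the tag-only signals give no hint of reader saturation. Sampling matters more, since 60 positives and 80 negatives leave a standard error of roughly 0.04 on the area. But that cuts both ways, and alone it is a poor reason to abandon an agreed threshold. A few real interactions among the random pairs would hurt, but such pairs should be rare.

What bothers me is that dividing by two controls, each spanning a hundredfold, gains so little. That division should reorder the pairs substantially. If it were simply removing a large expression bias, I would expect a clearer improvement.

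Inside the cell, each bait molecule splices once, irreversibly, and is then spent. Multiplying the controls makes sense while background follows the collision rate, which depends on both concentrations. Over 48 hours, however, the scarcer partner may be largely consumed, so that signal follows supply. Each control also depends on its own tag-only partner. If a pair's signal and both controls all rose tenfold with expression, its score would fall tenfold with no change in affinity. Raw luminescence could therefore favour abundant proteins while the score favours scarce ones, giving similar areas for opposite reasons.

That is only a risk, but the pilot data can test it. Among the random pairs, regress log luminescence on the two log control signals. The planned score assumes both slopes are one, and slopes well below that would show overcorrection.

I am fairly confident the group should not move on these two numbers, though I cannot say the assay will pass. Specify this one reanalysis now, scoring each pair against its fitted background and leaving each random pair out of its own fit. Run the screen if that area reaches 0.83, and otherwise change platform.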